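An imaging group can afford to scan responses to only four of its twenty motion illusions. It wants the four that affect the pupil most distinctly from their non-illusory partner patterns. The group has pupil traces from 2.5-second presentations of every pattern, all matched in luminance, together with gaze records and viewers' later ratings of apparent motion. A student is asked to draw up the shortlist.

Most people would first rank the illusions by dilation after the opening second.

**1. Why could that select the wrong images?**

Responses can become stimulus-specific around 350-500 ms, and illusions may trigger a constriction that soon reverses. An image with a pronounced dip could therefore resemble its partner in a late window and be rejected.

**2. How should the shortlist be built?**

Average baseline-corrected diameter over the full 2.5 seconds. Subtract each partner's score from its illusion's score within viewers, and rank by the size of the mean difference. Before rejecting any image, fit diameter = a + b × time over roughly 400-650 ms and compare b with its partner's, because recovery can hide constriction in a mean. That interval is only tentatively established, so confirm it with pilot traces.

**3. Are the winners necessarily the strongest perceptual effects?**

No, because contrast or spatial frequency could be responsible. Check that partners match on these, as well as colour and shape. Then compare viewers who did and did not see each image move, confirming comparable gaze stability, before booking the scanner.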